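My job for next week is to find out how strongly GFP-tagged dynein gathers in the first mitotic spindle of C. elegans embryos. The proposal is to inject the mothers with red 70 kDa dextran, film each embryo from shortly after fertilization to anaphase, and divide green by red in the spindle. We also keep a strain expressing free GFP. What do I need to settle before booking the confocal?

I must change the denominator to dynein's own intensity in the early embryo. In early C. elegans embryos, injected dextran accumulates in the spindle region after nuclear envelope breakdown, so dividing by it understates enrichment. Dynein is enriched less than twofold, which leaves me little signal to lose.

After subtracting background and correcting for bleaching, I'll average three circles, each 13.6 µm across, in the embryo before the egg and sperm nuclei grow. I'll divide mean spindle intensity in every frame by that value, covering bright centrosomes with 4.09 µm diameter masks.

The free GFP strain gives me a separate control. I'll compare dynein's spindle-to-cytoplasm ratio at peak intensity with GFP's highest ratio 2–3.5 minutes after breakdown.

Should we need an injected reference later, I'd try polyethylene glycol (PEG) first. Whether it spreads like a passive protein is unsettled, so its ratio would have to level off near one and match a free fluorescent protein in the same embryos.

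For next week, I'll drop the injections and book time for both strains.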